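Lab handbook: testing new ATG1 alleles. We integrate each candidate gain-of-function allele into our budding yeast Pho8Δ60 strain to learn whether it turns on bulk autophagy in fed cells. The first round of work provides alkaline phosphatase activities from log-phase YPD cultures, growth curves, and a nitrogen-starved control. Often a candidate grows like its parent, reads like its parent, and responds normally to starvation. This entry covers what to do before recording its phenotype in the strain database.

Do not enter "inactive" until you have assayed the strain with division arrested. Growth continually dilutes activated Pho8Δ60, so cells doubling every 90 minutes retain only about two hours' production, which background can hide. Equal growth rates do not restore the lost difference. Starved cells barely divide, so that control says nothing about sensitivity during growth.

1. Keep at least three cultures per strain in log phase overnight at 30 °C, so that none starves. Include synthetic medium, where growth is slower and this approach is best supported.
2. Dilute to OD600 0.3, sample for a baseline, and split each culture three ways.
3. **Arrest one portion with 200 mM hydroxyurea.** Add one volume of fresh 2 M stock, made in the same medium, to nine of culture. Cells stall in S phase and signal can accumulate while TORC1 stays active. Never substitute rapamycin, which itself induces autophagy.
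4. Give the second portion plain medium and dilute it as needed, as your log-phase reference. Starve the third of nitrogen for four hours to verify the reporter.
5. Collect 15–20 OD units from treated and untreated portions at four and eight hours. Track OD to verify that growth slows.
6. Compare activity per unit protein between the arrested strains. An active allele climbs while the parent stays flat. If the parent climbs, drug stress confounds the test.
7. Blot for Sch9 phosphorylated at Thr737, alongside starved cells, to confirm TORC1 activity.
8. Check that the signal needs Atg17 but not Atg19, as bulk autophagy should. Needing Atg11 does not prove selectivity, since Atg11 also supports bulk autophagy in fed cells.
9. Examine untreated pep4Δ derivatives by electron microscopy. Autophagic bodies in the mutant show that induction does not need the drug.

This approach rests on one hyperactive Atg13 allele, with dilution inferred rather than measured. Arrested cells still gain mass, so do not report absolute flux. Enter negatives from dividing cultures as "inconclusive"; negatives after arrest carry more weight.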